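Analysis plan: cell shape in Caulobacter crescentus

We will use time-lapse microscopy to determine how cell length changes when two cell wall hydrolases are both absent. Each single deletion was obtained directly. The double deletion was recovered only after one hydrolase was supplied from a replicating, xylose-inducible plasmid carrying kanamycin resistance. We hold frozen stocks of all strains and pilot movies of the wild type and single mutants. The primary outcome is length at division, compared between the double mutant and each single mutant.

The primary comparison will use a plasmid-free double mutant if a healthy one can be recovered. Needing the plasmid during construction does not establish that the finished strain needs it, because biased recombination or a modest growth disadvantage can hide viable mutants. Simply removing xylose could leave enough hydrolase to mask a shape defect, while kanamycin and plasmid burden could shift length either way.

1. We will freeze a reference stock of the plasmid-bearing strain.
2. We will passage several independent cultures in rich medium without kanamycin or xylose, diluting 1:1,000 daily for several days. Wild type carrying the same plasmid will show how readily it is lost.
3. At each passage, we will plate for single colonies and replica plate with and without kanamycin, keeping the earliest sensitive clones.
4. PCR will confirm both deletions and plasmid loss, with one primer pair inside the supplied gene.
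5. We will sequence the parent, the plasmid-bearing intermediate and the cured clones. Matching shapes among clones cannot replace this step, since all inherit any mutation acquired during construction.
6. For any additional mutated gene, we will supply an intact copy to the cured strain, confirm expression and measure growth. Impairment would suggest suppression, while no change would argue against a loss-of-function suppressor. We will also disrupt that gene alone in the parent and measure length. The full genotype will be reported.
7. We will image the cured clones beside plasmid-free wild type and single mutants, without antibiotic or inducer, recording growth rate along with length.

We will switch to depletion if the mutant retains a plasmid that the control readily loses, or if cured clones are very sick or depend on suppressors. We would then measure residual hydrolase and label the cells as depleted. Evidence for curing first is narrow and includes no direct comparison with depletion, so these checks will decide whether it suits our pair.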